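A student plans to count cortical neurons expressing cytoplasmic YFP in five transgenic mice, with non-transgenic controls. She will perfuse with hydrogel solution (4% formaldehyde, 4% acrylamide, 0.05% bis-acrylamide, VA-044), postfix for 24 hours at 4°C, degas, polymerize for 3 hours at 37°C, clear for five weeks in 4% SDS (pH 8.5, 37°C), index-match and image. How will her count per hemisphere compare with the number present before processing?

Let's follow the YFP through each step. Formaldehyde dims it somewhat, but also crosslinks it to neighbouring proteins and links it into the acrylamide network. Degassing cannot undo a mature chromophore, and the radicals from VA-044 are mostly consumed by the abundant monomer.

Our main worry is five weeks in SDS, which could extract or unfold a soluble protein. But after 24 hours of fixation and embedding, the YFP is anchored, and its barrel resists SDS well at 37°C. A pH of 8.5 also favours its fluorescent form. To lose a neuron from the count, we would have to push its whole soma below detection. Strongly expressing cells could lose half their signal and still be obvious, so only the faintest are at risk.

Then we have swelling and index matching. These change the tissue volume, and therefore cells per cubic millimetre, but not cells per hemisphere. An ordinary aqueous medium near neutral pH will preserve the fluorescence.

So, imaging the full cortical depth, we expect her count to be close to the number present before processing, with at most a small shortfall among dim cells. The non-transgenic controls should give essentially none.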